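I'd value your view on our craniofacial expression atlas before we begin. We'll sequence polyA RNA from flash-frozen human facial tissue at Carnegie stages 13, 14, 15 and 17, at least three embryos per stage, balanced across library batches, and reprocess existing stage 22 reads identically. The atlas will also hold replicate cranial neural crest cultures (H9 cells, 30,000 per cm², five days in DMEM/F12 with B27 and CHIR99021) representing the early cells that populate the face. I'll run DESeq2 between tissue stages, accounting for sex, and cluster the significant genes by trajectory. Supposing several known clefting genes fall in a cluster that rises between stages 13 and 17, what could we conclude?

The obvious reading is that these clefting genes become more abundant in facial tissue as the prominences grow and the upper lip begins to fuse, roughly four to six weeks after conception. That timing makes biological sense, and it would make their cluster neighbours interesting candidates.

What could undo it? My first thought is the cultured neural crest. Five days of Wnt activation in a dish won't reproduce an embryonic face, with its ectoderm, mesoderm and vessels. If those cultures were the first time point, many genes would appear to rise simply because you had moved from culture to tissue. But your DESeq2 contrasts are between tissue stages, and the trajectories come from those comparisons. Both ends of the rise are embryonic tissue, so however imperfect the cultures are, they can't have generated it. They are just a separate reference in the atlas.

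The same reasoning covers the older stage 22 reads, since the rise lies entirely within your new samples, which are balanced across batches, with sex accounted for. At least three embryos per stage is modest, but reasonable for picking up strong trends.

As for what rising means, bulk RNA measures each gene's share of the tissue's transcripts, so it includes both increased expression per cell and expansion of the cells expressing it. Either is a real developmental change. To say that clefting genes are concentrated in this cluster, test for enrichment against all the genes you clustered. You can then rank the other members using cleft association loci or patient variants, bearing in mind that co-expression nominates genes without proving a causal role.

So the straightforward reading holds. These genes belong to an expression programme that increases in the human face between stages 13 and 17, consistent with roles in lip and primary palate formation, and I'd go ahead as planned.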